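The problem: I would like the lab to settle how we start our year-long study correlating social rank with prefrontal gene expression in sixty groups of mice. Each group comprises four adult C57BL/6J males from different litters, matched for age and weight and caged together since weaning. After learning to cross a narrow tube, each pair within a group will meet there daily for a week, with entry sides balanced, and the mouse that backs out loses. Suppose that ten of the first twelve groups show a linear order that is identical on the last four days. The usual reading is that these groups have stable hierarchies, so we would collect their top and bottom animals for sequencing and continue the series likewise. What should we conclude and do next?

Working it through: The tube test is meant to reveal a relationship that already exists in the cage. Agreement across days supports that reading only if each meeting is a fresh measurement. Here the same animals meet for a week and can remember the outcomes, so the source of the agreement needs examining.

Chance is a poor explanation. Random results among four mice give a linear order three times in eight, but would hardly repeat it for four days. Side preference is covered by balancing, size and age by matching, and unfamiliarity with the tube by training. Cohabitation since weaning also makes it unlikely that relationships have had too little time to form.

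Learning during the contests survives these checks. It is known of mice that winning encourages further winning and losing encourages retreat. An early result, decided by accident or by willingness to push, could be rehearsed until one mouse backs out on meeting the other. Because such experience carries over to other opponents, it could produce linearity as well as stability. That account, however, needs the first contests to fall between animals with no settled relationship. Is that so here? These males have shared a cage since weaning, meeting every night over food, nest space and right of way. Each pair brings that history into the tube, and seven brief meetings add little to it. The simplest source of a repeatable order is the hierarchy they already have, which learning in the tube would mostly reinforce.

The worry would carry more weight for singly housed strangers that met only in the tube. What the tube alone can establish is uncertain, and results differ between laboratories, so stability should be checked in every group. The four-day criterion already does this.

The same history bears on the sequencing. Some effect of recent contests on expression cannot be excluded, but winning and yielding are part of holding a rank, and the study claims only a correlation with rank.

The lab should conclude that the ten groups very likely have stable hierarchies, collect their top and bottom animals, and continue the series as planned. The two groups that missed the criterion should be recorded as unresolved and left out of the comparison, with the same rule applied to later groups.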